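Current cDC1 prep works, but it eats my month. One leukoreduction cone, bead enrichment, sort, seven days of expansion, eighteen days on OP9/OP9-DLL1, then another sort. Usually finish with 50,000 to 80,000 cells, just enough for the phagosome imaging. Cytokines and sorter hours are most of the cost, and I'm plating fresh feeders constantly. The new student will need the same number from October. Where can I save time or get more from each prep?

The biggest saving is to freeze the progenitors after the seven-day expansion. Process two or three cones before October, bank single-experiment vials in 10% DMSO, and thaw straight onto feeders. Each run then takes about eighteen days, and staggered thaws can supply you both. Compare one vial with fresh cells first to establish how many to seed.

Then try these changes, in order:

- Replace the first sort with a second CD34 column pass. About 90% purity is usually enough, unless you need a particular subset.
- Expand everything you recover. Adding StemRegenin 1 at about 1 µM can preserve more progenitors, but judge it by final cDC1 yield.
- Try some unexpanded cells directly on irradiated human bone marrow mesenchymal stromal cells mixed 3:1 with OP9-DLL1. This can support cone progenitors better than OP9 and save the expansion week. Results vary between labs, so compare cDC1s per starting cell before switching.
- Freeze large batches of both feeders and plate them one or two days before use. Irradiated aliquots can eliminate routine passaging if they last the full coculture.
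- Enrich with CD45 beads or deplete mouse cells before the final sort to cut sorter time. If you identify cDC1s by staining during imaging, enrichment alone may do.
- Compare 50 with 100 ng/mL FLT3L, and test 1 ng/mL GM-CSF if you use none, since it can raise yield.

Test these in spare wells from one donor, harvesting at days 14 and 18 and checking phagocytosis. Small imaging chambers or 384-well glass plates could also cut the cells you need per condition severalfold.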